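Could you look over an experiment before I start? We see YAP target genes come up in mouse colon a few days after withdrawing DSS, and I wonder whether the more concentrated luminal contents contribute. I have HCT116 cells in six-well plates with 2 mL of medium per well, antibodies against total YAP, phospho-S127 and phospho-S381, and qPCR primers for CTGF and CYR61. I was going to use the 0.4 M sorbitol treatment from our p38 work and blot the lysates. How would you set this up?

Use 0.1 M sorbitol, because YAP's response reverses with dose. At 0.2 M and above, LATS activation raises inhibitory YAP phosphorylation. At about 0.1 M, phosphorylation falls and target genes rise. Colonic contents gain only about 100 mOsm/kg early in recovery from DSS, so your p38 dose could give you the wrong sign.

1. Match the dose to the tissue. Added sorbitol in mM roughly equals injured minus uninjured osmolality in mOsm/kg, which gives 100 mM here.

2. Make 1 M sorbitol in medium and add 222 µL to each 2 mL well. Give controls 222 µL of plain medium, and lyse after 20 minutes.

3. Divide the phospho-S127 and phospho-S381 signals by total YAP. Expect both ratios to fall. If the change is faint, add replicates and keep the dose, since doubling it may reverse the result.

4. Confirm activation by looking for increased CTGF and CYR61 transcripts in parallel wells.

5. Compare 0, 0.05, 0.1, 0.2 and 0.4 M at the same density and time point, then vary time separately. Your original 0.4 M treatment becomes a useful contrast that should raise phosphorylation.

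6. Test the mechanism. The mild response needs OXSR1, a kinase downstream of the osmosensor WNK that restrains Hippo kinases through RhoB and F-actin. OXSR1 knockout should remove both the fall in phosphorylation and the gene induction. NLK knockdown should leave the fall intact, even though NLK can drive transient nuclear entry at high doses.

Do the dose series before committing to knockouts. Evidence for the mild response is thin and results from other labs are mixed, so it may not hold in your cells. The crossover probably lies between 0.1 and 0.2 M but has not been mapped. Even if the cultures behave as expected, the link between luminal osmolality and pathway activation in animals remains correlative.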